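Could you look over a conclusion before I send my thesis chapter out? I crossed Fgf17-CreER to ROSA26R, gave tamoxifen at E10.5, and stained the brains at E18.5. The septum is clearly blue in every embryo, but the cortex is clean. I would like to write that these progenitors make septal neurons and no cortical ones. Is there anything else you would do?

Unstained cortex could still contain descendants. Check recombination efficiency and timing first, including E8.5 and E9.5 pulses, since well-chosen drivers let ROSA26R label most adult forebrain neurons.

Labs report mixed results, but qualitative evidence suggests it misses some neurons in your lineage and Fgf8-CreER's, even at E18.5, for unknown reasons. Test this with a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, which labels neurons but not progenitors. Keep dosing, age and section levels identical. Tau-only cortical label would implicate ROSA26R. Meanwhile, write "not detected" and specify your conditions.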